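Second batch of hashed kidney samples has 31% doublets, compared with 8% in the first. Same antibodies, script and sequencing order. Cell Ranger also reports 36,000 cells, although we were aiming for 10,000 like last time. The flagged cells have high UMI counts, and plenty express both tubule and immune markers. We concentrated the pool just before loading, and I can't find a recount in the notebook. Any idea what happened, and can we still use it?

The lane was almost certainly overloaded, probably because the concentrated pool was loaded using the earlier count. At about 0.8% doublets per 1,000 cells on Next GEM, 36,000 cells predicts roughly 29%, and the high UMIs and mixed markers fit real doublets.

It should be usable, with up to 25,000 cells left. Remove the hash doublets, then run scDblFinder to catch same-sample pairs, and distrust any remaining tubule and immune hybrid cluster. Check the barcode rank plot for debris called as cells, and correct ambient RNA with SoupX if tubule markers appear everywhere.

The same sequencing order gives you under a third of the reads per cell, so top up if saturation is low, including the hashtag library. Next time, recount after concentrating, just before loading.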